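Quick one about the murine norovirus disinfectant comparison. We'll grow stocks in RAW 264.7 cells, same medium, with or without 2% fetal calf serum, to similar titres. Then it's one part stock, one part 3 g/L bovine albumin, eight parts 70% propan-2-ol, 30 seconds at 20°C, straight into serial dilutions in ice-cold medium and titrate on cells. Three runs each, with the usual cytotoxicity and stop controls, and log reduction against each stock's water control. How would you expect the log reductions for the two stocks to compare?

The obvious expectation is that they'll come out about the same. It's the same virus from the same cells at similar titres, and both stocks meet the same final 56% propan-2-ol for the same time. Using each stock's own water control also takes care of any small difference in starting titre.

What could undo that is protection by the serum, since protein can shield virus from a disinfectant, and alcohol can precipitate it around the particles. For that to separate your stocks, the serum would have to change the protein load substantially. Fetal calf serum contains roughly 35 to 40 g/L protein, so a 2% stock carries about 0.7 to 0.8 g/L, which becomes about 0.08 g/L in the test mixture. Your albumin already contributes 0.3 g/L to both, and both also carry protein from lysed cells. You're therefore comparing roughly 0.30 with 0.38 g/L, on top of that shared background.

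Those are both light soil loads. For scale, the usual dirty conditions in a suspension test use a final 3 g/L albumin, ten times your level, with red cells added. Nor will the extra protein use up the active ingredient, as it might with dilute chlorine, because the alcohol makes up over half the mixture. Any protection would slightly lower the reduction for the serum stock, but I'd expect it to be lost within ordinary titration scatter of roughly a few tenths of a log.

So the obvious reading holds. Expect similar log reductions for the two stocks, probably within about half a log, with no consistent difference from the 2% serum across your three runs.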